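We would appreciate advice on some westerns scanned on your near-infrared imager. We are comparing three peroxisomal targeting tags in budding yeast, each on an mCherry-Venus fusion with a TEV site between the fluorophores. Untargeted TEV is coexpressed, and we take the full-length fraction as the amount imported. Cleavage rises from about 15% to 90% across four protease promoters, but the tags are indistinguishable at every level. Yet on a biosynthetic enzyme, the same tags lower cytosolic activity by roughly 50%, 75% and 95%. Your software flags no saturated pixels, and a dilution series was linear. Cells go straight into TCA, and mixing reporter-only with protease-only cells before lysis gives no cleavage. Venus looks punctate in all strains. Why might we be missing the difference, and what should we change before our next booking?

My best bet is that some TEV is reaching the peroxisomes, perhaps by riding in on the folded reporter, so cleavage tracks protease dose rather than import. Your controls make the imager and cleavage after lysis unlikely culprits. Venus puncta cannot settle this because, assuming Venus carries the tag, it is imported whether cut or not.

Measure where mCherry ends up instead. Cutting before import leaves it cytosolic, whereas cutting afterwards leaves it in peroxisomes. Before booking more scans, take your existing strains to a confocal in triplicate, with a no-protease control and a strain lacking the import receptor. Compare tags at one protease level where both mCherry pools are measurable, probably your highest.

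Locate peroxisomes with Venus and measure B, the background-corrected ratio of peroxisomal to cytosolic mean mCherry brightness. The fraction imported before cleavage is roughly Bv/(Bv + 1 − v), where v is the peroxisomal share of cell volume, about 0.0085. Trust the ranking more than the absolute values, since peroxisomes are barely resolved and their volume varies. Tags that separate by imaging despite identical blots would support cutting inside.

If the ratios also coincide, the tags may import similarly on this reporter. High expression may be saturating the pathway, so try an integrated copy with a promoter five to ten times weaker. Alternatively, the neighbouring residues may change how well each tag is recognised, so match the linker and final few cargo residues to those of your enzyme constructs.

If you need a blot, try anchoring TEV to the cytosolic face of the plasma membrane, and check that it reproduces the imaging ranking and cuts an untagged reporter much more. If the tags still coincide, rank them on the enzyme itself, confirming equal total protein and import by protease protection.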